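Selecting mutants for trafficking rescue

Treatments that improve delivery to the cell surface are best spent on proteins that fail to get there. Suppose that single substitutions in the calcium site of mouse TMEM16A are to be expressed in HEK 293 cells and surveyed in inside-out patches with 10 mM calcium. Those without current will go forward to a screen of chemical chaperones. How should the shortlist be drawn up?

Before shortlisting a silent mutant, expose the cytoplasmic face of its patch to 10 mM CdCl₂ at +60 mV, in chelator-free 140 mM NaCl and 10 mM HEPES at pH 7.2. Calcium alone can miss channels that are already at the surface. D734R, for example, stays shut in 10 mM calcium but opens robustly in millimolar cadmium, even though cadmium is about a thousandfold less potent on wildtype. Failure with both ions leaves the question open. Keep such mutants as unresolved candidates, and remove any that cadmium opens from the rescue list.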